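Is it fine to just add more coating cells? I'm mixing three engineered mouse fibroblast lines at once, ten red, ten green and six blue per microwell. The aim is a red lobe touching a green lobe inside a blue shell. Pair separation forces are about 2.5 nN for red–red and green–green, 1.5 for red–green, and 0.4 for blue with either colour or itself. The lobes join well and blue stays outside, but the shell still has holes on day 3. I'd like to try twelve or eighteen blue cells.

Best answer: Yes, go ahead. Adding coating cells is risky when they bind one inner population more strongly than its intended partner does. That can happen in mouse embryo models, where plentiful extraembryonic endoderm wraps the embryonic stem cell cluster and keeps trophoblast away. In that case, the inner contact depends on a shortage of coating cells during sorting.

Your forces run the other way. Red–green adhesion is nearly four times blue's adhesion to either lobe, so blue is a poor competitor for that interface. You have no adhesion-based reason to keep it scarce, and the plain explanation for the holes is too few cells for the area.

Leave red and green at ten each, and seed six, twelve and eighteen blue cells in parallel. Take confocal stacks on day 3 and use the smallest number that gives a closed, single layer. Score several aggregates per condition, since wells load unevenly.

Labs have had mixed results with these dose effects, so confirm in the same stacks that red still meets green. I would expect it to.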